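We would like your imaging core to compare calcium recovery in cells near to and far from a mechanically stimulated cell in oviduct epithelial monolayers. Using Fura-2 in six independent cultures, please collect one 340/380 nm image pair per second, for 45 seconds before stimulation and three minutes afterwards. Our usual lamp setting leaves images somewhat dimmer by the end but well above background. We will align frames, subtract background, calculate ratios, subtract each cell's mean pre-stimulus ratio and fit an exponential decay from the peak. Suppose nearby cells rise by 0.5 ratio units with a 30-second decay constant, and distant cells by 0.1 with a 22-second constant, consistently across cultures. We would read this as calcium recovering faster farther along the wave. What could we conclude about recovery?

The comparison is between decay constants fitted to responses that differ fivefold in size, so the fit must be equally trustworthy for both. Alignment addresses movement, one image pair per second amply samples these decays, and six cultures address reproducibility. Random noise will affect distant cells more, but should mainly add scatter.

The dimming deserves a closer look. Ratioing cancels a proportional loss at both wavelengths, but Fura-2 bleaching need not be proportional, because its products can remain fluorescent while responding differently to calcium. The ratio can therefore drift even when images stay well above background. Subtracting the pre-stimulus mean removes an offset and leaves that drift intact.

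Could it be large enough? Thirty seconds after the peak, a 0.1 response has about 0.037 remaining with a 30-second constant, and 0.026 with a 22-second constant. The whole distinction is thus about 0.01 ratio units. A drift of a few hundredths over the recording could shift the distant cells' fitted constant by several seconds, while affecting nearby cells about a fifth as much. Its direction would depend on the drift and on whether the fit has a free plateau. Since every culture receives the same illumination, consistency offers no protection, and 45 seconds of baseline is too short to extrapolate confidently over three minutes.

Even a real difference would need careful wording. Distance and amplitude change together, and neither calcium clearance nor the Fura-2 ratio is strictly linear with concentration, so faster decay need not mean that distant cells clear calcium better.

As proposed, the result would show a shorter fitted ratio decay in distant cells, without establishing faster calcium recovery. I would add unstimulated recordings from fresh fields in each culture, with identical illumination and duration, and use their time course to correct the traces before refitting. If the gap disappears, it is best attributed to drift. If it persists, the supported conclusion is that the smaller, distant responses decay faster, with distance itself unproven as the cause.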